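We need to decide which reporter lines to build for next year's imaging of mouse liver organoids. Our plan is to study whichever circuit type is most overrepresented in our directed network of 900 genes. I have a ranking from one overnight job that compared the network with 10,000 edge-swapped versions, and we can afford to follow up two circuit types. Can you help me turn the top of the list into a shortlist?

Check that the ranking holds before spending anything. Swapped networks can stay so alike within a job that another seed reshuffles your winners.

First see whether the program ranks counts or each circuit's fraction of all connected subgraphs of its size. These can disagree even on the direction of enrichment, so choose one now and compute both. Then submit at least four jobs with fresh seeds and compare their null histograms and verdicts. If they diverge, raise the swaps before and between samples. Build reporters for circuits enriched in every job, and treat those that keep fluctuating as unresolved.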